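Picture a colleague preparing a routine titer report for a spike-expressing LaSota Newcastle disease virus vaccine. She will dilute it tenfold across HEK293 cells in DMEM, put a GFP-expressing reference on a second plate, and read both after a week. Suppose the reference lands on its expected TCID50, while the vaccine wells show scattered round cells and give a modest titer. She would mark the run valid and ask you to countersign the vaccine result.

**Review:** The reference does not validate this result. Spike-expressing LaSota mostly causes isolated rounding on HEK293 in DMEM and reads lower there than on Vero in VP-SFM. The GFP vector reads similarly on both, so it passes even when the vaccine is undercounted. Assay performance must be judged with the vaccine construct.

Hold the signature. Have her repeat the vaccine dilutions on adherent Vero in VP-SFM with 1 µg/mL trypsin and uninfected controls, scoring rounding, aggregates and monolayer disruption on days 4 and 7. Countersign the Spearman–Kärber titer from those plates.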